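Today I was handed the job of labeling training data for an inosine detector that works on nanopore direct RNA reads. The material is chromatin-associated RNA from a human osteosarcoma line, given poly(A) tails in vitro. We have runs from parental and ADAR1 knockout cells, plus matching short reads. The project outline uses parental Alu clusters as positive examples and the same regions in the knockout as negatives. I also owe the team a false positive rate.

My negatives have to be free of inosine. Would these be? Chromatin RNA is full of unspliced introns, and the knockout still has ADAR2, which can keep up nearly half of clustered Alu editing. Reading the molecules through a pore does not change that. I could end up training the model to ignore real inosines and then counting its correct detections as mistakes.

I will ask for cells with both ADAR1 and ADAR2 deleted. Their reads will supply the negatives, with some held back to measure the false positive rate. Using matching short reads, I will calculate G/(A+G) for each adequately covered cluster. Regions that drop by at least 85% from parent to double knockout qualify as edited, unchanged regions are false calls, and intermediate ones stay out of training. The ADAR1-only runs will tell me about enzyme dependence and will supply no negative labels.

I should not assume the size of this effect, since other groups' findings vary. I will call short-read clusters in each knockout separately and see whether A-to-G exceeds the control transitions in the single knockout but falls to their level in the double.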